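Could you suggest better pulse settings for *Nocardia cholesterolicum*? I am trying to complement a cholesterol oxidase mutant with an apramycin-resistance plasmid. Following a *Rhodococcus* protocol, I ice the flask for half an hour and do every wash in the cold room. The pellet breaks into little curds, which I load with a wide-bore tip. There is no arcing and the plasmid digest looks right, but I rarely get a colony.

Leave the pulse for later, because those curds are the better lead. Cold washes can make this species clump and transform badly, however well they serve *Rhodococcus*. More voltage is unlikely to help cells that the DNA cannot reach.

Skip icing the flask, and spin 100 mL of culture at 2,400 × g for 10 minutes at 15 °C. Give the pellet three washes in deionized water and one in 10% glycerol, all at room temperature, watching for lumps each time. Take it up in 0.75 mL of 10% glycerol, and only then put it on ice. Use it straight away.

On the first attempt, take an equal portion of the same culture through cold washes. Bring both to the same density, ice them equally before pulsing, and compare wet mounts and colonies per microgram, corrected for the fraction plated. Do this again on another day, as the advice rests on limited experience with one strain.

Expect modest numbers even if it helps. Make sure that cells without DNA give nothing on 50 µg/mL apramycin, and repeat any negative colony PCR before throwing a candidate away.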